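Seeing mutant flies' eggs hatch about as often as the parent stock's, you might call the mutation harmless. But an inbred parent can hatch poorly itself, apparently through very early arrest, while the mutant's embryos fail differently. Staging the embryos separates the two. A starting stock has behavior of its own, which you must understand before judging its descendants.

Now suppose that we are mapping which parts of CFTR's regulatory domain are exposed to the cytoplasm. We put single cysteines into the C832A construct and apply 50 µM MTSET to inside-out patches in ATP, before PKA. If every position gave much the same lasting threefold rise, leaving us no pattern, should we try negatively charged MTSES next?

These mutants also share a parent, and whatever it does will turn up in them all. C832A is our inbred stock, and its response to reagent is the early arrest. Here, though, the error would be a false positive: we would call every position exposed.

MTSET can raise C832A's own current two- to threefold, before or after PKA, probably through remaining native cysteines. A lasting tripling is therefore no evidence of labeling. Switching reagents may be worse, since 50 µM MTSES can inhibit this parent strongly and irreversibly.

Labs disagree on these effects, so our next experiment is C832A alone, treated identically. We accept only positions that significantly exceed it, as responsive ones can by four- to sevenfold, and leave the others unresolved. We save MTSES for a cysteine-free background first shown to tolerate it.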